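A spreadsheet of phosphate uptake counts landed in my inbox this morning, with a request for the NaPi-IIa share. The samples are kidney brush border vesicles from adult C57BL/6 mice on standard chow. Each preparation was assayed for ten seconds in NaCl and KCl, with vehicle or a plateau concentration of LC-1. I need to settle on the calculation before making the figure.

LC-1 overstates NaPi-IIa when its other targets, NaPi-IIb and NaPi-IIc, carry appreciable uptake. That happens in human kidney vesicles, where I would need a selective inhibitor such as BAY-767. These preparations are from adult mice, in which those two carry almost none, so the ordinary calculation holds.

I will subtract KCl from NaCl uptake to get V for vehicle and P for LC-1, then report 100 × (V − P)/V for each animal as its NaPi-IIa share. The spreadsheet has everything I need, so I can make the figure today.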